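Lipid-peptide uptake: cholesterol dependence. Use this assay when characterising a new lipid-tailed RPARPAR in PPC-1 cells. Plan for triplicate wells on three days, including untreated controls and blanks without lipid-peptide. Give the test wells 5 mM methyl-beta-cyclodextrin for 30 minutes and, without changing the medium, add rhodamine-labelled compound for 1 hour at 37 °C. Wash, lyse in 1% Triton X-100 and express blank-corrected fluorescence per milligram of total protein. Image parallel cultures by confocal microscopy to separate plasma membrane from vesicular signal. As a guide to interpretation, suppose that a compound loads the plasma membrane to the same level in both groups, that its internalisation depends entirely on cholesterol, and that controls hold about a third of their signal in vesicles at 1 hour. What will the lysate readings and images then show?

Your lysate reading adds together compound in the plasma membrane and compound in vesicles, since washing will leave most of an anchored lipid in place. If we call the control total 100 units, about 67 are at the surface and 33 are inside. With surface loading equal and internalisation blocked, treated cells keep the 67 and lose the 33.

One concern is that the cyclodextrin stays in the medium, where it can bind lipid tails and reduce delivery to cells. That can be substantial for a real compound, but your example specifies equal membrane loading, so it cannot lower the surface contribution here. When you test a new compound, a dimmer outline would warn you that this condition has failed, and you should then wash out the cyclodextrin before adding the compound.

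Toxicity could also mimic a cholesterol requirement, as the total exposure is 90 minutes. However, 5 mM for that time is within the range most adherent lines tolerate, and normalising to protein largely corrects for cells that detach. To account for the loss of nearly all vesicles, most of the remaining cells would have to be badly damaged. That is unlikely, and it should be evident as rounding, blebbing or diffuse internal staining in your images.

You should therefore expect treated lysates to give about two-thirds of the control fluorescence per milligram, a fall of roughly 33%. Controls will show a labelled outline plus intracellular puncta, while treated cells will show an equally bright outline with few or no puncta. Incomplete cholesterol depletion would make the fall somewhat smaller. A drop of only a third is thus what complete cholesterol dependence looks like in this assay, and the remaining signal represents compound at the surface.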